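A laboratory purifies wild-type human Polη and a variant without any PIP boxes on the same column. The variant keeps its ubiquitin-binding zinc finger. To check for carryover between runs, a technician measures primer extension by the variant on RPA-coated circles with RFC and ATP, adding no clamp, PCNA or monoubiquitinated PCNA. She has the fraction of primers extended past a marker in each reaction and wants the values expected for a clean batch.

Most people would first set the clean value equal to the no-clamp value, allowing a little extra for ubiquitin binding. This assumes that loading leaves the substrate unchanged.

Consider a simple model well below saturation. Let p be the probability that an unclamped primer passes the marker, f the fraction carrying a clamp, and q the probability for a clamped primer. The measured fraction is (1 − f)p + fq. Dividing by the no-clamp value gives

R = 1 − f(1 − q/p).

A loaded clamp apparently obstructs the primer end. Wild type overcomes this through PIP1 and PIP3, so q exceeds p and R exceeds one. For the variant, q is below p. Ubiquitin does not reverse this, because stimulation through the zinc finger requires a PIP box. A clean batch therefore gives R below one with both clamps.

Compute both ratios, check basal activity against a reference, and confirm wild-type stimulation. A ratio near one could reflect failed loading, saturation or carryover masking inhibition. A higher ratio suggests contamination or a mix-up. The mechanism is inferred and the evidence qualitative, so calibrate against verified batches.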